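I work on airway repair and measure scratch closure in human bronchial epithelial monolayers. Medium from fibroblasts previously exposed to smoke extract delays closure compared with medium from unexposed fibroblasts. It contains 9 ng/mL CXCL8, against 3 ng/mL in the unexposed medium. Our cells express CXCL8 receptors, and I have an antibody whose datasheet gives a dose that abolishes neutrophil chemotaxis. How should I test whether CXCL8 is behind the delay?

Find the dose in your own scratch assay, aiming to bring CXCL8 activity back to the unexposed level. If baseline CXCL8 supports repair, the datasheet dose could remove that support too. Closure would stay slow, and you would wrongly rule CXCL8 out.

1. Estimate the excess as 1 − control/treated, which is two thirds here. This untested guide helps rank batches but cannot give you an antibody dose.
2. Prepare twofold dilutions from the datasheet dose down to well below it, plus a zero. Wider steps could skip the useful range.
3. Test every dilution in both media, including IgG-matched isotypes and a serum positive control.
4. From percentage closure, compute rescue as (exposed with antibody − exposed with isotype)/(unexposed with isotype − exposed with isotype).
5. Keep the lowest dose that nears full rescue and spares the unexposed control. Repeat it and adjacent doses on independent batches.

If controls slow and nothing rescues, try lower and intermediate doses. A bell-shaped response is only a possibility in your cells, so check it by adding increasing amounts of recombinant CXCL8 to unexposed medium.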